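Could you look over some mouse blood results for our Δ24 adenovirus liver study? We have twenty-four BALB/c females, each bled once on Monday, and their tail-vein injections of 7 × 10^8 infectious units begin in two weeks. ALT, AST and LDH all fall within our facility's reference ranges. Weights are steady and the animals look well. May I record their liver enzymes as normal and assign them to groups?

Yes, go ahead. One normal sample can mislead once virus has been injected, because the rise accompanying capsid-associated Kupffer cell death and the injury linked to viral gene expression occur at different times. Your mice have not been dosed, so neither process has begun, and one baseline bleed is enough.

Enter the values as normal and randomise the animals, balancing body weight across groups. Save paired sampling, at roughly 12 and 48–72 hours, for after injection. Reported time courses are inconsistent, so verify those times with your own vector.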